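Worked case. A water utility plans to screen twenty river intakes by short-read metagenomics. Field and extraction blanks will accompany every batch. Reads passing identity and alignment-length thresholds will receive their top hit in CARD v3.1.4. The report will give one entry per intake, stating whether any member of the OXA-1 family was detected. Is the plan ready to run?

Contamination is the obvious concern in a detection survey, but the blanks already provide for it.

A subtler issue is that short sequences are being forced to choose among overlapping references, which can spread one gene over several names. This release lists two incomplete copies of OXA-4 as OXA-33 and OXA-140. Anyone naming the allele would have to trace them to OXA-4 and confirm it by assembly, without presuming OXA-1.

For that scattering to mislead, however, the conclusion must depend on which family member receives a read. The utility asks only whether any does. All three entries belong to the OXA-1 family, so every way of breaking the tie produces the same report. The screen can run as written, with an intake scored positive on qualifying hits to any member.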